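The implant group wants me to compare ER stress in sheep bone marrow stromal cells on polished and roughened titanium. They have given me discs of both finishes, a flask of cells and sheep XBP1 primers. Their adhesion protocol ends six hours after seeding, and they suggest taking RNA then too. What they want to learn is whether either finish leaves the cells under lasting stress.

Six hours cannot tell me about lasting stress. In MC3T3-E1 cells, plating alone produces a burst of splicing that peaks about then and is gone by 24 hours. It tracks spreading and persists without trypsin. If my cells behave similarly, the finish that lets them flatten more could look more stressful, and subtracting a plastic control would not correct that.

I will therefore allow at least 24 hours before the main harvest, seeding all discs together at a density that stays subconfluent. I cannot assume the same timing for sheep cells on titanium. For each finish, I will sample untreated cells at 3, 6, 9 and 24 hours in three independent experiments, and compare them with subconfluent cells left on that finish for about 48 hours. If splicing is still higher at 24 hours, I will harvest later.

I will amplify across the 26-nucleotide intron and report spliced intensity divided by spliced plus unspliced intensity, with 2 mM DTT for six hours as the positive control. Only the settled values will go into the comparison.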